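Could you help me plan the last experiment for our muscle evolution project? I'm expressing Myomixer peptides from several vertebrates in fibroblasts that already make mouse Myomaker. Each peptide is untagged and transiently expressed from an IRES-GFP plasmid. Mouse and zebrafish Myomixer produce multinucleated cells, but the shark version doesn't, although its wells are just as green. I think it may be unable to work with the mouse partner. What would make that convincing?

The most useful experiment is to express shark Myomixer untagged from a plasmid with no IRES-GFP. That cassette can turn weak fusion into an apparent negative. Equal fluorescence doesn't exclude this, because the peptide and GFP are translated independently. The effect is poorly characterized and may not apply to Myomixer, so test it as follows.

1. Transfer each Myomixer ORF into the same backbone, alone on its transcript. Hold off on tags, which can themselves impair a small protein.
2. Compare these with your present plasmids at 18 and 48 hours. Use your fibroblasts and 293T cells supplied with Myomaker, including empty vector and mouse Myomixer in both. A negative counts only where the mouse peptide works.
3. Follow transfection with GFP in parallel wells, and score syncytium frequency and size after nuclear and F-actin staining.

If the plain shark construct reproducibly supports fusion, it works with mouse Myomaker and its detection depends on the construct. If it fails too, report no detectable fusion in this system, and examine expression and surface delivery before proposing incompatibility.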